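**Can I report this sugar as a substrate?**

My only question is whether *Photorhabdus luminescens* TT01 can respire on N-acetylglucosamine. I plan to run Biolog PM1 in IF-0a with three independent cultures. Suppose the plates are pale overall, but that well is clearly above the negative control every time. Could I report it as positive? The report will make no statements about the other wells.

Yes, you could report it as positive. A well that repeatably rises above its negative control counts, including in IF-0a.

The trouble with *Photorhabdus* in that fluid concerns wells that stay blank. The cells grow and respire poorly there, so a substrate they can use may give no convincing signal. Someone compiling a list of unused compounds would have to compare fluids and try supplemented, modified M9 before trusting it.

Your claim rests entirely on a well that responds. Whether IF-0a inhibits the cells or lacks something they need, the control contains the same fluid and inoculum, and neither explanation accounts for extra color in the substrate well. Pale neighboring wells take nothing away from that difference.

Run the three cultures as planned, and compare the N-acetylglucosamine curve with the A1 control on each plate. Show both curves, and give the fluid, temperature and reading time in your methods. If the difference repeats as you suppose, write that TT01 respires on N-acetylglucosamine under those conditions.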